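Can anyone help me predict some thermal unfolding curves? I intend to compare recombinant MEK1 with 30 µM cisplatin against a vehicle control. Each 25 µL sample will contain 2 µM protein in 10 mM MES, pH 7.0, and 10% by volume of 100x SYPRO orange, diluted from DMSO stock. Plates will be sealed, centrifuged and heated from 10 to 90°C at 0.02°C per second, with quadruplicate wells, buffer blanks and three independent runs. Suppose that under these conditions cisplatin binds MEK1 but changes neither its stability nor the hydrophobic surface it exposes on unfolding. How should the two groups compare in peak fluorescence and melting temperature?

The signal comes from dye binding to exposed hydrophobic surface, so with that surface and the stability unchanged, I need a direct effect on the dye to separate the curves.

Could platinum quench it? Cisplatin absorbs negligibly at SYPRO Orange's visible wavelengths, and at 30 µM, collisional quenching during a nanosecond excited state should be well below 1%. Protein-bound platinum could quench dye in very close contact, but a few adducts are unlikely to touch a large share of the dye spread over unfolded MEK1.

I also notice the DMSO, which can displace cisplatin's chloride ligands. Assuming the usual 5000x dye stock, the wells contain about 0.2%, enough to alter some platinum during a roughly 67-minute ramp. However, binding is stipulated under these conditions, and both groups receive the same DMSO, so this gives me no reason to expect different curves.

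I therefore expect essentially overlapping traces, with the same peak fluorescence and melting temperature within well-to-well variation. Roughly, that means peak heights within 10% and a melting temperature difference under 0.5–1°C. Both should rise through unfolding and then decline as the protein aggregates and heats further. The binding would simply be invisible to this assay.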